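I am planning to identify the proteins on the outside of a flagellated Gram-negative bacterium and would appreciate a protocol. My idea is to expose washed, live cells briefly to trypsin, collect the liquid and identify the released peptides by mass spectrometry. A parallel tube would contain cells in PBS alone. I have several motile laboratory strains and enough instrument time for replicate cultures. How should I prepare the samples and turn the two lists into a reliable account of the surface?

The most important decision is to classify proteins before comparing lists. Subtraction alone assumes that secretion contributes equally to both tubes. In fact, soluble exported proteins such as FlgM can appear only with trypsin, so that pattern does not establish surface location.

1. Wash mid-log cells and split them. Start with 2 µg/mL trypsin for 15 minutes at 37°C, alongside an otherwise identical tube without enzyme.
2. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours. This improves peptide yield and makes incomplete digestion an unlikely reason for absence from the control.
3. Assign every hit to the surface-anchored, secreted or cytoplasmic class using prior knowledge, then compare treatments. Expect FlgM with flagellin in treated samples and little or none in controls. Report secreted, trypsin-only proteins as showing protease-dependent recovery. Anchored proteins recovered with trypsin are your surface candidates.
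4. Assess lysis for every strain and treatment using ribosomal proteins and elongation factor Tu. See whether each secreted hit follows those markers. If it does not, lysis is a poor explanation.
5. Investigate the cause if you need it. Flagellar damage might increase export, trypsin might free cell-associated protein, or peptides might survive handling better. Spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to test whether cleavage is required, and immunoblot pellets and supernatants to follow release. These checks are sensible but unvalidated for this purpose.
6. Leave regions without peptides unassigned. Even an exposed flagellin domain can yield nothing, possibly because its fold resists digestion.

The supporting evidence is limited to Salmonella identifications, so confirm the pattern in independent cultures of your strains. It establishes no fold change, new synthesis or absence of secretion in controls. Expect secreted proteins in controls from long incubations or concentrated medium, and do not expect this FlgM pattern without functional flagellar export.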